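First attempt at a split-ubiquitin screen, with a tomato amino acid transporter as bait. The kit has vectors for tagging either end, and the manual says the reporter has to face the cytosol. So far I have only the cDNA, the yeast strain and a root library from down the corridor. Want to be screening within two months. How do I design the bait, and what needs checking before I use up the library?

My starting bet is the reporter on the N-terminus, but identify the family first. Plant AAP and LHT transporters are generally modelled with eleven helices, the N-terminus cytosolic and the C-terminus outside, whereas other families can have both ends inside. Compare DeepTMHMM with an AlphaFold model and characterized relatives.

Clone the full-length protein in both vectors in parallel, keeping the stop codon for the N-terminal fusion and removing it for the C-terminal one. Avoid added cleavable signal sequences initially, as they can alter topology.

Test each bait with the kit's NubI and NubG control preys and the empty library vector. You want growth on selection with NubI, showing that the reporter is expressed and accessible, and none with the others. If NubI fails, check expression by anti-LexA blot and try a stronger promoter. For background, titrate 3-AT from 0 to about 25 mM in a mock screen, or weaken the promoter. Complementing an uptake-deficient yeast strain is a useful optional check of folding.

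Ask today whether the library is a NubG fusion library, because a Gal4 two-hybrid library won't work. Check its species, selection marker and complexity too, and amplify it before use.

Allow three weeks for cloning and two for controls, then run a small pilot transformation before scaling to several million transformants.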